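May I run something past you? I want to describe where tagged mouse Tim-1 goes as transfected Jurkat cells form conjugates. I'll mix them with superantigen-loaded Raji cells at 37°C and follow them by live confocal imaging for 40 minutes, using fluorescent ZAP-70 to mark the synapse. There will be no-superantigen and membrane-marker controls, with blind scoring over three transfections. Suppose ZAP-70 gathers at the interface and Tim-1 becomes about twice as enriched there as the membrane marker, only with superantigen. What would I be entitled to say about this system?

Let me start with what else could make an interface look bright. Two cells pressed together can fold and accumulate membrane there, but your membrane marker would report that too, and Tim-1 is enriched about twofold beyond it. Contact alone doesn't explain it, because the effect needs superantigen. ZAP-70 recruitment tells you these are signalling synapses, and blind scoring across three transfections makes selective picking or one odd preparation unlikely.

I do wonder whether Raji cells display anything that mouse Tim-1 binds. If they don't, you could miss a ligand-driven component of its movement. That would matter if Tim-1 failed to arrive and you wanted to claim that it never goes to synapses. Here it does arrive, though, and a missing ligand cannot manufacture that enrichment. You are also describing where it goes in these conjugates, and that description is the same whether it is drawn in by a ligand or carried in with the T cell's signalling machinery. So this doesn't alter the conclusion.

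You are entitled to say that tagged mouse Tim-1 expressed in Jurkat cells is recruited to the ZAP-70-marked immunological synapse with Raji cells in a superantigen-dependent manner, reaching about twice the enrichment of a general membrane marker. Report it with the fraction of conjugates showing recruitment and its timing relative to ZAP-70 over the 40 minutes.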